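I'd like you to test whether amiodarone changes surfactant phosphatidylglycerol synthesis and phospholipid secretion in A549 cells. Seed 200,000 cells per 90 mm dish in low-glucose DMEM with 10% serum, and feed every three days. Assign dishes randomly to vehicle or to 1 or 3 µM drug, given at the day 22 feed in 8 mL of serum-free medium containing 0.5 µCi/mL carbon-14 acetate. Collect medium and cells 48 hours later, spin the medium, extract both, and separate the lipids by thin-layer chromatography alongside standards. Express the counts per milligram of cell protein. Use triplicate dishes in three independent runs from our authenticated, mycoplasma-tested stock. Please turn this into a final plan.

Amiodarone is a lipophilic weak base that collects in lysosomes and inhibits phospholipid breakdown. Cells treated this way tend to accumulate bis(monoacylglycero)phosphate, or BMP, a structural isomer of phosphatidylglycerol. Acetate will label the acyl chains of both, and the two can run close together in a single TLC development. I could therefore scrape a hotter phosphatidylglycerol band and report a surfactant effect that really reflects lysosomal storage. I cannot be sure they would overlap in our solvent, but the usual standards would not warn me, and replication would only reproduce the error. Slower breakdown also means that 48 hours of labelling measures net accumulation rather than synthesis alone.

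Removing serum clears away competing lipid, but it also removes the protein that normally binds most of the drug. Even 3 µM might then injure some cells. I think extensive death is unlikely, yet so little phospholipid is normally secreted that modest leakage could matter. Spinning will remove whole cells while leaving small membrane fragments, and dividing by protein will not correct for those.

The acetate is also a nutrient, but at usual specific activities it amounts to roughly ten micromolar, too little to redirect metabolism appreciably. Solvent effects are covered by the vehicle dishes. Those dishes are only a useful baseline, though, if they are still making the lipid. What will untreated cells be doing after some two weeks at confluence? Equal crowding in every group is no protection if there is no synthesis left for the drug to change.

Reasoning takes me only as far as that suspicion. It is experimental measurement in this line that suggests output tends to be highest within the first week. By day 24, phosphatidylglycerol labelling is likely to be near the detection limit, with poor secretion and many dying cells even in vehicle dishes.

I will bring treatment and labelling forward to days 5 to 7, with the same doses, randomisation and replication. That exact window rests on limited evidence, so a small untreated pilot, harvested on days 4, 7 and 10, will confirm or shift it according to phosphatidylglycerol counts, secretion and viability. I will use two-dimensional TLC with a BMP standard throughout, and report net labelling per milligram of protein.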